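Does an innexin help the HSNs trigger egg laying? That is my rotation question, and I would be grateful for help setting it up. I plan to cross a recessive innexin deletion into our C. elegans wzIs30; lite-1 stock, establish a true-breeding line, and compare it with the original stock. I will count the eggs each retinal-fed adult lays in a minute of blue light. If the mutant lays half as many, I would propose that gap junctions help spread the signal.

Change which animals you illuminate. Some wzIs30 homozygotes develop abnormal HSNs, while heterozygotes' HSNs look normal, judging by bench observation without counts. Sharing the transgene cancels this damage only if both backgrounds suffer equally, so a more susceptible mutant could falsely seem to signal poorly. One copy reliably evokes laying in controls.

For mutant and control alike, keep a homozygous transgenic strain and a nontransgenic partner, both homozygous for lite-1 and, in the mutant pair, the deletion. Before every assay, mate transgenic males to partner hermaphrodites, and test their fluorescent daughters.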